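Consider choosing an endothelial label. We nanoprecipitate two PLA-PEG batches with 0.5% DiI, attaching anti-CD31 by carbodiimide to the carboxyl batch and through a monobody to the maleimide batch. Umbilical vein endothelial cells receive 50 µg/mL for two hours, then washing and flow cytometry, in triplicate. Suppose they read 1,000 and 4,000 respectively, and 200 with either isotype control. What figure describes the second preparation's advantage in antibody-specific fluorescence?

We first remove the signal that does not depend on recognising CD31. Each isotype control reads 200, which covers autofluorescence and nonspecific uptake, leaving 800 for the carbodiimide preparation and 3,800 for the monobody preparation.

Might the second batch simply be brighter or stickier? Both use the same type of polymer, the same dye loading and the same mass dose, and DiI is hydrophobic enough to be retained well in either core, so a nearly fivefold difference in brightness is implausible. The matching isotype readings also give no sign that size or charge has altered nonspecific uptake. Moreover, we are choosing between finished labels, so any modest difference in the particles is part of the performance we want to compare. We would need to separate those contributions only to assign the gain to antibody orientation.

We therefore divide 3,800 by 800. The monobody preparation gives 4.75 times the antibody-specific fluorescence, or nearly a fivefold advantage, at this dose and time.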